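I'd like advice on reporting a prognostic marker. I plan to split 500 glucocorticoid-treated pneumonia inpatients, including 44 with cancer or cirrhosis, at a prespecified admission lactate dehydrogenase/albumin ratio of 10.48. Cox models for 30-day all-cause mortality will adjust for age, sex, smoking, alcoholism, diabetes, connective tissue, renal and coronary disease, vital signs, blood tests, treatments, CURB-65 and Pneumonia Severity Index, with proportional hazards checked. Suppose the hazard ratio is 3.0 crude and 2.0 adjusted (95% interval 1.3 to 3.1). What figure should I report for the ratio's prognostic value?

If the adjusted figure proved misleading despite good model diagnostics, I would first suspect the 44 patients with cancer or cirrhosis. Both conditions can raise lactate dehydrogenase, lower albumin and cause death, and neither has its own term in your model. A proportional hazards check would not reveal that omission.

However, they make up only 8.8% of the cohort, and the Pneumonia Severity Index already awards points for neoplastic and liver disease. As a rough illustration, if they formed 14% of the high-ratio group and 4% of the low-ratio group, and still had twice the hazard after adjustment, the inflation would be 1.14/1.04, or about 10%. That takes 2.0 to about 1.8. Explaining away the association would require both extreme imbalance and a much larger residual hazard, which is unlikely.

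The other concern is whether your adjustment blood tests include albumin or lactate dehydrogenase themselves. If so, the coefficient would describe what the ratio adds beyond its own components, so keep them out of the primary model.

Report the adjusted hazard ratio of 2.0 (95% interval 1.3 to 3.1) for 30-day mortality above versus below the prespecified 10.48 threshold, with the crude 3.0 alongside. It indicates roughly double the hazard in glucocorticoid-treated pneumonia inpatients after accounting for measured severity and comorbidity. A sensitivity analysis excluding the 44 patients is easy to include, and I would expect it to change the estimate little.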